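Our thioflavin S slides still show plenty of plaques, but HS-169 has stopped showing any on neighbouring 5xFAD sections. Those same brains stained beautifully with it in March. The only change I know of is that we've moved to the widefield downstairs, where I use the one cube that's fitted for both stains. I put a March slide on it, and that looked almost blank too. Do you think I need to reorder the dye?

No, I wouldn't reorder. The cube is much the likeliest culprit, especially as a slide that worked in March also looks blank. Thioflavin S is usually viewed with violet or blue excitation and green emission, whereas HS-169 is best excited at around 535 nm and emits in the deep red, at around 650 to 670 nm. A cube suited to thioflavin can block nearly all of that.

The quickest check is to take the March slide and a new one back to the original microscope, using the old settings. If both light up, your dye and staining are fine.

Downstairs, read the filter numbers on the cube. You want roughly 510 to 560 nm excitation, a matching dichroic and a long-pass emitter starting near 590 nm. A standard TRITC band-pass misses much of the emission, and Cy5 cubes excite the dye poorly. If the filters are right, check that the green light source is on and that the camera has no filter cutting deep red. Use a monochrome camera if possible, as your eyes are insensitive there. A confocal with a 514 or 561 nm laser is a good fallback.

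If the new slide is blank on the original microscope too, stain a known positive section with a fresh dilution, since the March slide may simply have faded. Reorder only if that fails.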